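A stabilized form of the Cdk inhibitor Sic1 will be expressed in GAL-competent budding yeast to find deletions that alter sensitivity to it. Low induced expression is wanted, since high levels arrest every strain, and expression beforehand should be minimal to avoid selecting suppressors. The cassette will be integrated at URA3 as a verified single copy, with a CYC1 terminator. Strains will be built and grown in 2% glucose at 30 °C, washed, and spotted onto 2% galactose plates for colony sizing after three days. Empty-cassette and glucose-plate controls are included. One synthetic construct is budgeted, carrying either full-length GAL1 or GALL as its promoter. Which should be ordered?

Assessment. The promoter has to meet two requirements: little Sic1 during strain construction, and an induced level that slows growth without abolishing it. Full-length GAL1 is among the strongest yeast promoters. GALL is a shortened derivative with part of the upstream activating region removed, giving weaker induction. Since stabilized Sic1 escapes its normal destruction and accumulates, GAL1 on 2% galactose would probably arrest all strains and erase the differences being sought.

The first question is whether truncation sacrifices repression. In glucose, Gal80 inhibits Gal4, Gal4 itself is scarce, and galactose is absent. GALL still depends on Gal4 for activation and remains tightly off under these conditions. A verified single integrated copy also removes the plasmid copy variation that could amplify residual expression. There is therefore no reason to expect stronger selection for suppressors with GALL.

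The direct transfer from glucose to galactose will delay induction while repression lifts. That lag generally lasts hours, against three days of colony growth in GAL-competent cells, and would affect either promoter. Deletions that slow galactose adaptation or utilization will also show it with the empty cassette, so a raffinose pregrowth is unnecessary. Deletions that specifically lower promoter output could mimic resistance, but they would do so with either construct and do not bear on the purchase.

The remaining uncertainty is dose. GALL is weaker than GAL1 but can still give substantial expression, and the tolerated amount depends on how thoroughly this Sic1 variant is stabilized. If GALL proved too strong, however, GAL1 would be worse. Its being too weak is less likely for a persistent Cdk inhibitor, and turning GAL1 down with less galactose would be an awkward substitute, since induction can become uneven between cells and the sugar is consumed.

The construct to order is GALL. Confidence is high that it is the better of the two, and moderate that it will give an ideal intermediate colony size. The stated growth conditions and controls can stand.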